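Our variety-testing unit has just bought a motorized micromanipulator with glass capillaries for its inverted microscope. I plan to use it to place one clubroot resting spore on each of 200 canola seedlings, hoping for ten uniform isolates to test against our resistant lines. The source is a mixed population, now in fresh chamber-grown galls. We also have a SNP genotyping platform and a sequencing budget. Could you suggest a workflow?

Fit a wider capillary and collect whole spore-filled root cells. However precisely you deliver a lone spore, it will usually fail to infect. One cell's contents infect most pots, and the resulting isolate is usually nearly pure despite starting from thousands of spores, probably because one genotype dominates the cell.

Reserve some gall for parental DNA. Chop the rest and shake it gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature. Aspirate sharply outlined cells without leaks or internal boundaries. Move each through clean water drops until no loose spores remain, since these could carry other genotypes.

Vortex each cell gently with small beads in 100 µL of water for about 12 minutes. Apply it to three six-day-old susceptible seedlings in one pot, and harvest five weeks later. Twenty pots should be ample.

An occasional isolate stays mixed, so screen them all with markers showing both alleles in the parent. Confirm at about 40×, accepting about 1% mixed SNPs or less.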